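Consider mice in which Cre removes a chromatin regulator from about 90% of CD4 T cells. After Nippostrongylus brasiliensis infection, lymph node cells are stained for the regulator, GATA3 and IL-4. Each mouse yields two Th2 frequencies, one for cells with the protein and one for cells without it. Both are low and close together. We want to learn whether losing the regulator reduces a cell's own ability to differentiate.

In a simplified model, Th2 frequency is a × S(f). Here a is intrinsic ability, and S is the shared IL-4 signal, which rises with the gene-sufficient fraction f. The gap between populations is therefore (a_control − a_mutant) × S(f). When S approaches zero, the gap vanishes into background however different the abilities are. We must raise S to see it.

With mutant marrow share m and deletion efficiency d, f = 1 − md. Our mice have f = 0.10, whereas an equal mixture gives 0.55.

Accordingly, reconstitute irradiated CD45.1 hosts with equal amounts of CD45.2 mutant and CD45.1/CD45.2 control marrow. Infect after eight weeks or more. Exclude host cells and escapers, then compare donor GATA3+ IL-4+ frequencies with a paired test.

The control donor reports on S. If it responds well, a mutant deficit is intrinsic, while a normal mutant response suggests an environmental cause. If it responds poorly, reduce m.

The identity of S as IL-4 is inferred from sparse evidence, and no sufficient value of f is established. Check restoration against control-only chimeras.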